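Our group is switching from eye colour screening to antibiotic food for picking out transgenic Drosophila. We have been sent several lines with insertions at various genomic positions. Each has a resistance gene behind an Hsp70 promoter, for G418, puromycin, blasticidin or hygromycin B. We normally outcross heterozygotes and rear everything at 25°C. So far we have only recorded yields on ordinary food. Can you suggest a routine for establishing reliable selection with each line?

Calibrate heat induction together with dose for every combination of marker and insertion site. Basal Hsp70 activity can suffice for G418, puromycin and blasticidin, but hph has needed heat shock, as has blasticidin resistance at another site. If expression is too low, changing the dose alone merely trades dead carriers for escapers.

1. Prepare a dose series, including vehicle, for each outcross and for non-carriers of the same background. Allow four heated and four unheated vials per dose, with three pairs in each.
2. One day after setup, immerse the heated set three-quarters in a 37°C bath for 30 minutes. Repeat every two days through day 7, then remove all parents. Otherwise keep everything at 25°C.
3. Count adults through day 21, and divide drug counts by vehicle counts from the matching heat treatment.
4. Select the lowest dose that leaves no non-carriers and about 50% survival in the outcross. Verify survivors by PCR.

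Expect to heat the hph lines, although that advice rests on one insertion and your unheated vials will test it. Where heat would confound an experiment, favour nptII with G418.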